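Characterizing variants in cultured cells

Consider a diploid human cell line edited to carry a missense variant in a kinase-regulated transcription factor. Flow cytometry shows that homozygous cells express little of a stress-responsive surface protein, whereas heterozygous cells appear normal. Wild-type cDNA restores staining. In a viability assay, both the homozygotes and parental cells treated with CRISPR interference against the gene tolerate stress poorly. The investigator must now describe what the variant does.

Such results can arise either from an inactive protein or from one locked in a repressing state that normal protein can override. Both prevent protective induction, so viability cannot identify the defect. Apply CRISPR interference to the variant cells themselves, with parental cells and nontargeting guides as controls, and confirm depletion. A rise in staining shows that the variant protein was suppressing expression, even if viability stays poor. To learn what the normal factor does, compare several target transcripts in complete knockouts and parental cells, both at rest and under stress.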